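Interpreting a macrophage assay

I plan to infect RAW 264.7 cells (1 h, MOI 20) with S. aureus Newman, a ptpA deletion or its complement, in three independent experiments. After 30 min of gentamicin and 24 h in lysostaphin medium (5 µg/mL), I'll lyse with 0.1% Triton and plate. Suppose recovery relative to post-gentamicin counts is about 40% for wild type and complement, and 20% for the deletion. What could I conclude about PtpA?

I am comparing each strain with its own post-gentamicin count, so differences in inoculum and uptake should largely cancel. What might not cancel is damage to the macrophages, because bacteria released from dying cells are killed by lysostaphin and scored as if they had died inside. For that to explain the result, the deletion would have to lose about half of the infected cells that wild type retains. Newman can damage macrophages at this dose, but loss shared by all strains would only lower all the recoveries. I have no particular reason to expect that removing a secreted phosphatase would make it much more cytotoxic, so this seems an unlikely explanation. LDH release and adherent cell counts at 24 h would check it easily.

I also ask whether the mutant could be more sensitive to Triton or to carried-over lysostaphin. S. aureus tolerates brief exposure to 0.1% Triton well, any such loss should affect both time points, and washing before lysis removes the enzyme. A twofold bias from this is unlikely. Restoration by the complement also argues against a secondary mutation or polar effect.

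If the difference holds across the three experiments, I would conclude that PtpA contributes to the persistence of Newman in RAW 264.7 cells, with its loss roughly halving viable intracellular recovery at 24 h. It is not essential, and all strains show a net decline. The counts do not separate faster killing from reduced replication, and showing that phosphatase activity is responsible would need a catalytically inactive complement.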